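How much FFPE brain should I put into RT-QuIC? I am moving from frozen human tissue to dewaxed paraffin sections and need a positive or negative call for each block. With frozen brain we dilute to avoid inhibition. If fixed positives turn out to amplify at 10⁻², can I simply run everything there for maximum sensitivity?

Some prion-negative FFPE brains also react at 10⁻² to 10⁻³, in one assay at any rate, so a working positive answers only half your question. It isn't universal, since cleanly cut negatives stay flat at 10⁻² in an assay using full-length hamster PrP.

Rule out carry-over before adjusting anything. Use one fresh blade to deface each block and another to sample it. Recut anything suspicious, because a contaminated homogenate can react every time you run it.

Next, run several clean negatives in quadruplicate at 10⁻², 10⁻³ and 10⁻⁴ beside a weak positive. Unseeded wells must remain flat. If the concentrated negatives stay quiet and the positive amplifies, heavier loading is worth considering, as 10⁻⁴ misses some weak cases.

For the final choice, titrate positives and dozens of negatives from 10⁻² to 10⁻⁸, matching formic acid treatment. Take 10⁻⁴ as your default, move only if another dilution separates them better, and lock the dilution and threshold once they hold on independent controls.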